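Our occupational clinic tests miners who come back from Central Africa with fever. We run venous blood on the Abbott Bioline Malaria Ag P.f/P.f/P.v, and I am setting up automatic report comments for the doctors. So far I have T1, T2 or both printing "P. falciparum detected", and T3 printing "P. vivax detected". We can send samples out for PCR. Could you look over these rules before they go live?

Change the rule for T2 alone so that it prints "malaria positive, species unresolved". Although that line is labelled falciparum pLDH, it appears to react with most P. malariae and P. ovale infections, which leave T1 and T3 blank. Your miners could have either. Even "probable falciparum" could send someone with ovale home without relapse prevention.

Store the three lines as separate fields, and have staff collect a dried blood spot before treatment. A T2-only result, however dark, should trigger four-species PCR or expert microscopy. Its comment should advise prompt treatment under national guidelines, covering possible falciparum, without waiting for confirmation. If ovale is identified, recall the patient to assess relapse prevention.

Keep falciparum for T1 with or without T2, and vivax for T3 alone. Add that neither excludes coinfection, and that a negative test can miss malariae or ovale.

Laboratories have had mixed results on this cross-reaction, and the ovale evidence is thin, so audit your line patterns against the PCR species as reports come back.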